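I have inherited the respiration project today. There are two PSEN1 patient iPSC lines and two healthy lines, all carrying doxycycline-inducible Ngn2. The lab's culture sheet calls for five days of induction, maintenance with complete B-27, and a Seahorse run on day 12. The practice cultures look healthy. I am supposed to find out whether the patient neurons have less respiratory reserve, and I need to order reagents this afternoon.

If I follow that sheet and see no difference, I won't know what it means. Complete B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably cushion the very stress I am looking for.

So I'll order B-27 minus antioxidants and make it my primary condition for all four lines from day 5, feeding every three days. Not every lab sees this masking, so I'll check it with sister wells in complete B-27.

I also need a second booking. With Ngn2 alone, the deficit may not emerge until day 20. Adding miR-9/9* and miR-124 could reveal it by day 12, but our lines lack them. I'll run both days and treat an early negative as unresolved.

My endpoint will be the FCCP rate divided by the last baseline rate, after subtracting the rotenone/antimycin A rate from each. I'll count nuclei and stain for maturation markers in case the patient cells are simply dying or lagging. If their ratio is lower, I'll call it vulnerability under reduced antioxidant support.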